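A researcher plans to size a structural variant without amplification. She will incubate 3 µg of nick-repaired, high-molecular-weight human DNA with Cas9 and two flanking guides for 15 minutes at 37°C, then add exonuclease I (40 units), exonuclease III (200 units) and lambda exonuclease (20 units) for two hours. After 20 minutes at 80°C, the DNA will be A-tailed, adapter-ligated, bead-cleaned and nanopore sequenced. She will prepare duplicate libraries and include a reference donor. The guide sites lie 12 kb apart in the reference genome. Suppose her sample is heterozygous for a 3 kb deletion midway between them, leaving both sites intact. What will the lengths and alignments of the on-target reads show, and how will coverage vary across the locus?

During the first 15 minutes, a target molecule is bound and cut at both guide sites. Cas9 releases its products very slowly, so the intervening fragment enters the digestion with protein shielding its ends, given guides oriented for protection. Over the next two hours, unprotected DNA is eaten from its ends, while prior nick repair limits internal entry by exonuclease III. A target that loses Cas9 or breaks is mostly lost, reducing yield without creating a new discrete length.

At 80°C, the exonucleases are inactivated and Cas9 denatures, exposing the ends. AT-rich patches may open, but a duplex this long in magnesium-containing buffer should stay joined and close on cooling. It therefore reaches A-tailing and ligation as double-stranded DNA of its original length.

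The shorter allele offers less length for damage and may load into pores somewhat more readily. Hiding the longer allele would take a severe bias, however, and 9 versus 12 kb should produce only a modest one. GC-rich or quadruplex-forming fragments might also survive digestion, but they would map mainly elsewhere and could not mimic reads joining both guide sites.

The on-target reads should thus form two populations, near 12 kb and 9 kb, in roughly equal numbers, perhaps favouring the shorter. Both will end at the guide sites. The 12 kb reads will align continuously, while the 9 kb reads will show a 3 kb gap or split alignment, from about 4.5 to 7.5 kb into the interval. Coverage will rise sharply at the cuts, fall to roughly half across the deletion, and be very low outside. The reference donor should show only 12 kb spanning reads and an even plateau.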